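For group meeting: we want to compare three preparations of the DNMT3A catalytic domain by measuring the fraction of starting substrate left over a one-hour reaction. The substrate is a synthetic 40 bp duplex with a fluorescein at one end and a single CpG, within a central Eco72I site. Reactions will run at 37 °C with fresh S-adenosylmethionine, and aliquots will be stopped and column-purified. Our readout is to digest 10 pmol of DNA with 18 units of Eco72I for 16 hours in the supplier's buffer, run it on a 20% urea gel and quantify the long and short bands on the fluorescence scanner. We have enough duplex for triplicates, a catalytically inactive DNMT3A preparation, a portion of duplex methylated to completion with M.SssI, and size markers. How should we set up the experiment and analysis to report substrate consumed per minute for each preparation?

We want the short band to represent untouched substrate, which requires the first methyl group on either strand to block cutting. Our CpG has two target cytosines, and DNMT3A methylates one at a time, so the early product will be mostly hemimethylated. The M.SssI control only shows that methylation of both strands protects.

If Eco72I cuts hemimethylated sites slowly, sixteen hours could turn much of our product into apparent starting material. It might also nick just the unmethylated strand, and our urea gel reports only the labelled one. We could then see about half the true rate, or a lag while fully methylated DNA accumulates, which would exaggerate differences between preparations. We don't know that Eco72I behaves this way, but all our present controls would look perfect if it did.

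Incomplete digestion is less worrying. Although 10 pmol is a lot of sites, the inactive preparation will reveal any uncut background. Variable column recovery should cancel in the band ratio within each lane, and both bands carry one fluorescein, so length needs no correction.

Before spending the triplicates, we'll order the two strands with 5-methylcytosine at the CpG and make both hemimethylated duplexes, labelled as usual. We'll digest them beside unmethylated and M.SssI-treated DNA, sampling at 1, 4 and 16 hours, and adopt a time that clears unmethylated DNA while sparing both hemimethylated forms. We'll then run triplicates at equal enzyme concentration, sampling at 0, 2, 5, 10, 20, 40 and 60 minutes. The fraction remaining is short over total signal, scaled between the inactive and M.SssI controls, and its initial rate of decline times the starting amount gives pmol consumed per minute. If no digest time separates the standards, we'll report only the rate of protection from Eco72I, since this readout would not establish substrate consumption.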